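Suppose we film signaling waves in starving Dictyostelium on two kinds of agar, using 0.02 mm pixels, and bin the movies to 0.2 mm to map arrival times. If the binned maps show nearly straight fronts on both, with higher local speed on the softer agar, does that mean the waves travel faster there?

A front moving at speed v covers distance d in time d/v, so arrival times T give v = 1/|∇T|. A grid of spacing h measures differences between neighbors, making v ≈ h/√(ΔTx² + ΔTy²). The estimate can therefore depend on h.

In limited calcium imaging of anesthetized mouse cortex, coarsening can straighten fronts and reverse rankings. For amoebae, that is a risk to check.

Rebin stepwise from 0.02 to 0.2 mm, redetect waves with rescaled settings, and plot both speeds, without presuming the finest truest. Report a steady order with its spacings, and a changing one as scale-dependent.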